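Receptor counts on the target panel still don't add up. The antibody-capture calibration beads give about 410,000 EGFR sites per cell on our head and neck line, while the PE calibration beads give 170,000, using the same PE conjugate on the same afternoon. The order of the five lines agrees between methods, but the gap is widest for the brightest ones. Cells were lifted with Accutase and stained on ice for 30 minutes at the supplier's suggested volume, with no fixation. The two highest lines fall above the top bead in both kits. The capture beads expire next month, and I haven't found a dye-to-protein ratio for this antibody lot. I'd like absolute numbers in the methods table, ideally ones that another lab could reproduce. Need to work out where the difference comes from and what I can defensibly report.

My best bet is that the capture beads are undersaturated, with extrapolation widening the gap at the top. The supplier's volume isn't necessarily saturating, and beads that fall short of their assigned capacity inflate every cell estimate. Understained cells would also pull the PE result down, so neither number is established yet.

The next suspect is the curve fit, since slightly different log-log slopes diverge most for the brightest lines. After that comes the conjugate. PE conjugates are usually close to 1:1, and explaining the whole 2.4-fold gap would take about 0.4 active PE per antibody, implying substantial unlabeled antibody or degraded dye. Finally, the kits may simply disagree, because capture on a bead differs from binding to a cell.

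I'll start with the existing files, checking for identical voltages, off-scale events and slopes near one. Converting each capture bead's signal into PE molecules and dividing by its stated capacity is the quickest test. A ratio that falls with brightness suggests undersaturation or a fit problem, while a steady 0.4 suggests the conjugate or assigned capacities. I'll also ask the supplier for this lot's ratio.

Before the beads expire, I'll titrate them alongside my brightest and dimmest lines at 0.5, 1, 2, 4 and 8 times the suggested volume, comparing 30 and 60 minutes, with fixed cell numbers, a viability dye and an EGFR-negative control. If the beads keep brightening and the gap closes, I'll rerun the panel at saturation. If it persists, I'll try a verified 1:1 conjugate.

For the table, I'll report antibodies bound per cell from the PE beads at saturation, as mean and SD from three days, since bivalent binding prevents a true receptor count. I'll give the clone, lot, concentration, detachment method and bead lot, and say whether 1:1 labeling was assumed. Lines still above the top bead get a greater-than value, and any remaining disagreement between kits goes in a footnote.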